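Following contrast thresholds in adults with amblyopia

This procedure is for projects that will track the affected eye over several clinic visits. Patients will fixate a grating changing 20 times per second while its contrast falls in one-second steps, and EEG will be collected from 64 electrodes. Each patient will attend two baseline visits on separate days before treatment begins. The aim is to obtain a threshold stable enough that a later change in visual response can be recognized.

Use the baselines to choose the reference. In normally sighted young adults, an occipital cluster beats the usual whole-head average on z-scores and within-session repeatability, so accepting the default may waste precision. The benefit needs checking for patients and across days.

1. Repair bad channels. Any fault left in a reference electrode spreads to all the others.

2. Make two copies of each baseline. Reference one to the whole-head average and the other to the mean of O1, O2, Oz, POz and Iz. Using identical data isolates the effect of the reference. Retain Oz in the cluster, since doing so does not reduce its z-score.

3. Average each step's one-second epochs in the time domain, then extract the 20 Hz Fourier amplitude. This preserves stimulus-locked activity while reducing noise. Work channel by channel, because the five cluster-referenced waveforms cancel if combined.

4. Compute z = (amplitude − noise mean)/noise standard deviation. Use 13–18 and 22–27 Hz as noise, which avoids the bins touching the response.

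5. In each copy, choose the electrode with the highest mean z over the more visible half of the sweep for each patient and condition. Those steps show best where the response lies.

6. Proceed from high contrast to low, and assign the threshold to the last nonsignificant step with at least three of the preceding four above z = 2.33. This keeps an isolated noise peak from setting it. Log a failure if no step qualifies.

7. Tabulate z-scores, failures and agreement between the two baseline days for each reference. Repeats within one visit cannot show stability across visits.

8. Fix the reference for all follow-ups, so that processing changes cannot mimic recovery. Choose the cluster if z-scores are higher and between-day agreement is no worse. If either condition fails, use the whole-head average.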